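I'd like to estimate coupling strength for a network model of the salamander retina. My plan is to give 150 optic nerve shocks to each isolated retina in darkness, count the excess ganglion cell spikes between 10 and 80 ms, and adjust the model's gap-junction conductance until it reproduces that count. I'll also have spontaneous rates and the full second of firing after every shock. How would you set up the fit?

Change the fitting target first. The excitation in your window usually survives a gap-junction blocker, so making the junctions reproduce all of it risks inflating their conductance. Some of it could be a shock-induced shift in intrinsic excitability, but that remains a hypothesis.

1. Choose cells firing spontaneously above 1 Hz, and record them before and during 100 µM meclofenamic acid.
2. Subtract each condition's baseline, taken over the 320 ms before the shock. Keep the early excess and the later deficit as separate numbers.
3. Expect the deficit to vanish in most cells. If it doesn't, verify the block independently before fitting. Check that antidromic and spontaneous spikes continue.
4. Calculate the early excess before the drug minus that during it. This is your candidate coupling contribution. Confirm uncoupling and test glutamate blockers before modeling the remainder as intrinsic.
5. Separately, measure both phases before and during 100 µM picrotoxin plus 1 µM strychnine. Suppression needs inhibition as well as coupling, so your model needs both.

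Fit the circuit to the drug-sensitive components, and give the surviving excitation its own stimulus-evoked term with no assigned mechanism.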